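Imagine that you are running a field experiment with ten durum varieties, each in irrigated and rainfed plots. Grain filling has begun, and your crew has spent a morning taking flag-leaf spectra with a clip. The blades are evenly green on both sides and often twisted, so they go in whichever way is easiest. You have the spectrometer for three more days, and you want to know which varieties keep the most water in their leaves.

Those words, "whichever way is easiest," mean that your data mix two optically different surfaces. That can move an index more than irrigation does.

You might expect the top to read wetter, given its water-filled bulliform cells. In the strong water bands, near 1400 and 1900 nm, it is indeed darker. But the bottom reflects more from about 750 to 1170 nm, and less from about 1500 to 1740 nm. Put those reflectances into (R860 − R1600)/(R860 + R1600), and the bottom comes out wetter. Did turning the leaf over add water? Of course it didn't. At 1600 nm, water absorbs moderately enough that structure and dry matter probably show through.

So go back out. First, scan both faces of the same leaves in every treatment, and label them separately.

Second, graph the average of lower minus upper reflectance against wavelength. Find each index's bands on that curve and predict its bias.

Third, test each index for face, treatment and their interaction, keeping the scans paired by leaf. Estimate the gap in each regime, because the near-infrared difference may fade without irrigation while the shortwave differences remain.

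Fourth, and this decides your ranking, pick a measure that responds to watering and agrees across faces. Start with equivalent water thickness, which you get by fitting the PROSPECT leaf model to each spectrum. A 1600 nm index is useful on one fixed face. Don't count on normalization to remove bias, or on 970 nm indices to detect treatment in single leaves.

Fifth, match the face to your goal. The upper tends to track canopy indices better, and the lower may predict yield better, although canopy spectra are preferable for yield.

Finally, weigh some leaves, dry them, and check your estimates against (fresh mass − dry mass)/area. These patterns rest on narrow evidence with inferred mechanisms, so repeat the checks whenever you change species, leaf position or growth stage.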